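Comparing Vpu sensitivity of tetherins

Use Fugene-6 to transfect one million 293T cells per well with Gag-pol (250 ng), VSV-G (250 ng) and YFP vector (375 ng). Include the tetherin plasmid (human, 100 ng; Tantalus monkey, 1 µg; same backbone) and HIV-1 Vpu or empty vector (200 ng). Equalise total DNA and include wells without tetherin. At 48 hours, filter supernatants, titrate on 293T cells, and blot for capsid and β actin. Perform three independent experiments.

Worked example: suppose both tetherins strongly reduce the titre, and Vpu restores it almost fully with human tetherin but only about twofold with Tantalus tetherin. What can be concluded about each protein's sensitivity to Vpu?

I start with what the titre responds to, which is infectious particles escaping whatever tetherin Vpu has left active. Rescue therefore depends on the amount of tetherin as well as its sensitivity. Here the Vpu-to-tetherin plasmid ratio is 2:1 for human and 1:5 for Tantalus, a tenfold difference on the same backbone.

What would I see if the proteins were equally sensitive? Vpu could clear the small human pool but be overwhelmed by a larger monkey pool, giving nearly full rescue in one case and twofold in the other. A severalfold protein excess could plausibly suffice, and the monkey construct needn't express more efficiently to achieve that. Perhaps the higher dose compensates for poor expression, but I can't tell. Equalising total DNA doesn't match tetherin, the capsid and actin blots don't measure it, and strong restriction by both could conceal very different amounts.

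I also wonder whether 1 µg of tetherin plasmid reduces particle production in a way Vpu cannot reverse. That seems less likely, and cellular capsid levels should reveal it.

I can conclude that both proteins restrict and that human tetherin is Vpu-sensitive at this dose. Tantalus tetherin may well be resistant, as expected from the species specificity of HIV-1 Vpu, but this comparison cannot distinguish resistance from saturation. I would titrate both plasmids over overlapping ranges, measure protein using a shared tag, ideally including surface levels, and compare rescue at matched expression and partial restriction. Poor rescue under those conditions would support intrinsic resistance.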